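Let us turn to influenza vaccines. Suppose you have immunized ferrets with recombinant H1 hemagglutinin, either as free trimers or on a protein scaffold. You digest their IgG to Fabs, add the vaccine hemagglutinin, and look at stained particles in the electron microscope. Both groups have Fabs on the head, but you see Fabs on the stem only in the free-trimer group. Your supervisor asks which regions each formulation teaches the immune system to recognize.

Put every ferret's Fabs on a second, related hemagglutinin, and combine the two maps before you answer. It is tempting to think that the vaccine protein must display every antibody it raised. But you see a Fab only if it occupies enough intact particles to form a class, and minor responses can fall short. A related protein may lose the abundant strain-specific binders while retaining conserved sites, which here include the stem.

That explanation is unproven, and the practice rests on limited experience with HIV Env, so we will build in checks.

First, pick a stable, properly folded H1 trimer these ferrets have never encountered. It should conserve the stem and bind their sera in ELISA. Nobody knows the ideal degree of relatedness.

Next, divide each Fab sample between two tubes, one for each protein. Start from the Env recipe of 15 µg trimer and 0.5–1 mg Fab overnight, then run size exclusion. Treat both groups alike and image similar numbers of particles.

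Now score each site for each ferret on each protein, and note any trimers that have fallen apart. Anything seen on either protein belongs in that ferret's minimum repertoire. You still need the vaccine protein, because the newcomer will probably miss some head antibodies.

Then compare formulations three times, once on each probe and once on the combined list. If the scaffold group shows stem Fabs on the new protein, your original contrast may have concerned only how easily those antibodies were seen.

Should a serum be known to neutralize another strain, map it on that strain's hemagglutinin too, treating the assignment as provisional until it is tested functionally.

Finally, repeat the original complex to gauge sampling variation, and test missing stem responses by competition with a known stem antibody. If the second protein added sites, consider a third. For whatever remains blank, write "not detected with these probes."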